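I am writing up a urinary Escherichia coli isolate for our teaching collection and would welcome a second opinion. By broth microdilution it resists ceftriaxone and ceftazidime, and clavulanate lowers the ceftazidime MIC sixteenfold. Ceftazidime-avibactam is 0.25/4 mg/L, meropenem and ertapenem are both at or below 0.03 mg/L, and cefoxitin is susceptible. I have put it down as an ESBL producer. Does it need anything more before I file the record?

Go ahead and file it as an ESBL phenotype. A favourable ceftazidime-avibactam MIC can mislead when you are explaining carbapenem resistance, because limited zinc in the medium sometimes conceals a working NDM or VIM. Your isolate's meropenem and ertapenem MICs are well below even the carbapenemase screening cutoffs, so that concern does not apply. Cephalosporin resistance reversed by clavulanate, with cefoxitin spared, is the ordinary ESBL pattern. Record the MICs as measured, together with the clavulanate result. You have no reason to add carbapenemase assays.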